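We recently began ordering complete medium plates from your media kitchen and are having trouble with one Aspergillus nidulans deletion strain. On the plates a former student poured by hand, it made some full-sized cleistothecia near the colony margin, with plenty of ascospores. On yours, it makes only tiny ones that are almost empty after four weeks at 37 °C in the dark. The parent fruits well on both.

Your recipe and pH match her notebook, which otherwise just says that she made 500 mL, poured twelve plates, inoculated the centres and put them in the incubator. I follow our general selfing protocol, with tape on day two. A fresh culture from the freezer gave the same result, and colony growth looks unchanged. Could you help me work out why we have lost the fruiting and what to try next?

My best bet is that your mutant needs deep plates left untaped. Her 500 mL across twelve plates comes to about 42 mL each, whereas routine 90 mm plates usually hold 20 to 25 mL. Assuming her dishes were 90 mm, her agar was about 7 mm deep, which you can quickly compare with one of ours. Her notes don't mention tape either, so ask her if you can.

Sealing normally encourages fruiting, but hmbB deletion strains make tiny, nearly barren cleistothecia on taped or ordinary unsealed plates, and a few full-sized ones at the margin on deep, unsealed plates. The small air space probably provides the moderate oxygen restriction they need, while wild type fruits either way. Deep agar also supplies more nutrients and dries out more slowly.

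Your deletion may behave differently, so I would test depth and tape together. Ask us for plates poured at 42 mL and at our standard volume from one batch, then tape half of each on day two and leave the rest unsealed throughout. Use three centre-inoculated plates per condition for the mutant, with the parent alongside. Keep them dark at 37 °C, avoiding airtight boxes, with a tray of water nearby so the untaped ones don't dry out. At two, three and four weeks, check cleistothecial size, especially near the margin, looking through the lid to preserve the seal. Then crush about ten per plate and count ascospores. If depth or tape is responsible, the pattern will show which, or whether both matter. If you need live spores, also harvest a spare plate at two weeks, as viability can fall while numbers rise.

Include a few untaped 42 mL plates made by hand from your lab's own ingredients. If only those work, the likely difference is the yeast extract, peptone, agar, trace element or vitamin stocks, or the autoclaving, and we can swap these one at a time while you use hand-poured plates. If you just need progeny carrying the deletion, crossing to a fertile strain is a reasonable fallback.

Once fruiting returns, write the volume and sealing into your protocol and order, since that sensitivity may be a real part of the phenotype.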